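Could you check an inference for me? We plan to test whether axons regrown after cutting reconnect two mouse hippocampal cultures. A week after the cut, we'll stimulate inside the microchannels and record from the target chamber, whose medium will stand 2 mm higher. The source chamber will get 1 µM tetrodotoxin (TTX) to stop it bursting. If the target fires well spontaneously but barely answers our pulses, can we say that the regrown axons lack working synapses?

You would be drawing a conclusion from silence, with an agent nearby that can produce the same silence. A chain gives no output whichever link is broken, so a negative result identifies one link only if your own treatment has spared the others.

Before your synapses can be tested, the regrown axons have to fire. Even in uninjured cultures, TTX in the source chamber can abolish about nine in ten evoked responses, counterflow notwithstanding. It probably gets into the channels. The target's spontaneous activity carries on regardless, so successful reconnection could give precisely the result you describe, and you would report it as failed repair.

Keep the axons excitable by using glutamate receptor antagonists in place of TTX. Record evoked activity without drugs, then give the source 50 µM CPP with 50 µM CNQX. Preserve your height difference and let 20 minutes pass before collecting data. Treat uncut devices the same way, alongside sham exchanges. The treated uncut devices should lose their source responses and keep their target responses, and you should see that before interpreting silence in the cut ones.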